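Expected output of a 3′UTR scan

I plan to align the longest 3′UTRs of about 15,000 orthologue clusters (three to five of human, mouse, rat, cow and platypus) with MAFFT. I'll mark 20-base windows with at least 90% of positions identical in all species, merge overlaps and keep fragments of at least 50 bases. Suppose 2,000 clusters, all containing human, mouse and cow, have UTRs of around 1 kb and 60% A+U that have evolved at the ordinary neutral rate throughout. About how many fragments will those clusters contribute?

Let's start with how often a neutral column stays identical. The tree joining human, mouse and cow carries roughly 0.6 to 0.7 substitutions per site, which leaves about 50 to 55% of columns identical in all three. Adding rat or platypus, or counting gaps, lowers that. We have 2,000 kilobases to scan, so about two million starting positions.

At 55% identity, the chance of at least 18 matches in 20 columns is roughly one in a thousand. We therefore expect up to a couple of thousand passing windows, bunched into several hundred short patches. But a 50-base fragment needs a chain of overlapping windows, which means something like 44 or 45 identical columns out of 50. That has a probability of roughly one in a million to one in ten million. Against two million positions, with neighbouring hits merging, we get about one fragment or fewer.

Could the A+U bias, helped by MAFFT's search for matches, lift that appreciably? Two unrelated bases match 26% of the time at 60% A+U, against 25% with even composition, so the bias adds almost nothing. The aligner can gain a few points of identity by shifting gaps, but even 60% identity gives us only a handful of fragments. To get hundreds, we would need close to 70% identity across all three species, well above the neutral level.

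We might also wonder about simple A- or U-rich repeats, since their columns aren't independent. They could supply a stray hit, but they change length quickly and usually align with gaps, so they rarely give 50 nearly identical columns across these lineages.

We should expect essentially no fragments from those 2,000 clusters, most likely zero to a few in total. The 50-base minimum removes the short chance matches, so these clusters will add negligible background to the scan.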